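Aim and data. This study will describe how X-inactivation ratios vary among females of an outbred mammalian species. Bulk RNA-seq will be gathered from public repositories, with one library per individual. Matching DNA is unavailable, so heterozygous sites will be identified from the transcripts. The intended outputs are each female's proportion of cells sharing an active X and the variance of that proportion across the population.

Analysis. Even precise, chromosome-wide X imbalance will not count as skew by itself, since some public libraries retain autosomal imbalance after reference-bias filtering. Including them would exaggerate both outputs.

For every library, the X and two size-matched autosomes will undergo identical variant calling and filtering. Reference fractions will be converted to max(r, 1 − r) and fitted with a folded normal. Libraries scoring at least 0.60 on either autosome will be excluded before any cell proportion is assigned. We will check this empirical limit against our autosomal baseline, expected at 0.50–0.60.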